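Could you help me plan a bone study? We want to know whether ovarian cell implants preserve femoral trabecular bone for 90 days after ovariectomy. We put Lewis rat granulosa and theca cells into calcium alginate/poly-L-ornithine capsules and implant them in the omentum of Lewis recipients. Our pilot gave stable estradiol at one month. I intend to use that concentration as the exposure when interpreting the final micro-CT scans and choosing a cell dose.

Establish the actual exposure first. With these capsules, estradiol can taper from about day 40-60 even though progesterone holds, gonadotropins remain suppressed and the cells survive. You could mistake fading delivery for an inadequate starting dose. Some labs get lasting output with calcium, and the discrepancy is unexplained, so check your preparation as follows.

1. Assay estradiol weekly through day 90, together with progesterone, FSH and LH. Relate each scan to that animal's whole estradiol curve.
2. Add an otherwise identical arm gelled with strontium chloride, piloting the concentration for integrity, viability and secretion. It may prevent tapering and calcification, but the evidence is slight.
3. Include ovary-intact rats and ovariectomized empty-capsule controls for each crosslinker. This is essential because strontium itself affects bone.
4. Compare within-rat estradiol slopes after day 40, and apply von Kossa stain to early and late explants.

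If estradiol alone tapers and mineral appears only with calcium, address the gel before adding cells or blaming luteinization. If both arms taper or progesterone increases, examine survival, oxygenation and luteinization before choosing a dose.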